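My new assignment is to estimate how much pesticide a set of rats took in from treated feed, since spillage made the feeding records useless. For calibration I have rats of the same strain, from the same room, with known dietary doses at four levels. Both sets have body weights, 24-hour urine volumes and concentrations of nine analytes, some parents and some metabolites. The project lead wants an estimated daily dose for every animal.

Calibration curves built automatically on amount excreted could give me less precise doses than the untouched concentrations would. With shared housing and full-day samples, much of the dilution has probably averaged out. Multiplying by volume brings in collection error and leaves differences in absorption, metabolism and assay recovery where they were. Most of my nine curves could weaken, particularly for lipophilic compounds whose concentrations may hardly depend on flow.

I shouldn't count on rescuing the polar metabolites either. A few hundredths of R² is a reasonable hope, and a loss is possible. There isn't much evidence behind that figure, so I'll settle the choice for each analyte in the calibration rats.

First, I'll see whether volume shifts with dose. If so, converting changes the curve itself, and I can't read an improvement as simple noise removal.

Second, I'll compute concentration times volume. Our doses are per kilogram, so I'll also divide by body weight if the animals differ in size.

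Third, I'll take logs of detected concentrations and matching volumes and remove the dose-group means, calling the remainders c and v. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v), compared with Var(c) for log concentration.

Fourth, I'll regress c on v. Zero means independence from flow, −1 means pure dilution, and multiplication pays on the log scale only below −0.5.

Fifth, I'll fit each measure to dose using exactly the same rats, then resample animals within groups for an interval on the R² difference. Without a convincing gain, I'll calibrate on concentration.

Sixth, I'll examine rank correlation and overlap between successive doses. If a curve levels off, it cannot distinguish high intakes, and I'll flag estimates in that range.

Only then will I predict the unknown doses, with intervals. If anyone later wants the fraction of dose excreted, I'll need amounts however the fits compare.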